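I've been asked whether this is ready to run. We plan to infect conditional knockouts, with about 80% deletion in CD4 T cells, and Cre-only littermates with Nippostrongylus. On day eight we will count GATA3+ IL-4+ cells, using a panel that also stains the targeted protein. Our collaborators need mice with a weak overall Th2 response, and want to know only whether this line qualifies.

I notice that a few intact cells will sit among many mutants, in a response that the responders themselves fuel. When most contributors drop out, the rest can fail too, probably for lack of the shared signal. Here, cells that escape deletion might get too little IL-4 and look as poor as their deleted neighbours. That tie could hide a cell-intrinsic requirement, and I would need mixed marrow chimeras, with enough competent cells to restore the response, to decide the matter.

But would it change what we tell our collaborators? They are asking about the whole animal. If escapers are dragged down, that is simply part of the line's phenotype, and the littermates have their own IL-4 supply. I'll approve the plan as written and compare total Th2 counts between the two groups.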